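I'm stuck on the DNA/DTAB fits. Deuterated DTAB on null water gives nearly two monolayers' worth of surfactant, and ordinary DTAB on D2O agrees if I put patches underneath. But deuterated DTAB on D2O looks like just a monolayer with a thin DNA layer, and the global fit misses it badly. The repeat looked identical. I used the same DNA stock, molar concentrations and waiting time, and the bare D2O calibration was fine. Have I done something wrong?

Probably not. That sample may really have fewer patches. Deuteration can shift assembly beneath a polyelectrolyte/surfactant monolayer, even when two other contrasts agree, though that needs checking for DNA/DTAB. Deuterated DTAB is nearly matched to D2O, so this curve sees patches mainly through their DNA.

Simulate it without the patches or the DNA beneath them, keeping the bound DNA. If that matches, share the monolayer, bound DNA and thicknesses, and let the patch and outer DNA fractions vary by contrast, down to zero. Keep them separate only if the fit clearly improves.

The model could also be making the patches too visible. Chain-deuterated d25 DTAB has hydrogenous headgroups that stand out in D2O, whereas d34 doesn't, so give heads and tails separate scattering length densities. Make sure the gaps between patches contain solvent, and allow for DNA proton exchange (roughly 3.5 in null water and a little over 4 in D2O, in units of 10⁻⁶ Å⁻²). Your other two contrasts barely constrain DNA placement, so also try keeping one layer about 20 Å thick under the monolayer and making the rest diffuse, holding total surfactant at the null water value.

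Ellipsometry on all three mixtures, with identical mixing and surface age, would help distinguish these explanations without beamtime. If they differ, report coverage for each composition, describing a zero as no patches resolved. Your surfactant excess for the null water sample stands either way.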